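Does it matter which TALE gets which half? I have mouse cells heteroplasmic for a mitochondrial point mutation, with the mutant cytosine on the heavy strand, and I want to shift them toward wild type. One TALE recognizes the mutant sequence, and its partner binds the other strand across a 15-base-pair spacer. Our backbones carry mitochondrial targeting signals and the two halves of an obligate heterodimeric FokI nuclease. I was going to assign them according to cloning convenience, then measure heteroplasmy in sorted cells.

Assigning them by convenience is fine.

The choice matters with a cytosine base editor whose deaminase is split at G1333. That enzyme changes a base on one strand, and the placement of its halves influences which strand it favours. For a central target, you would put G1333-C on the TALE recognizing the strand opposite the cytosine, and G1333-N on the other.

Your backbones carry FokI. Its two domains dimerize and cut both strands, after which the broken mitochondrial genome is mostly degraded. There is no deaminase to point at a particular cytosine, so the strand on which your mutation lies gives no reason to prefer either assignment. Selectivity comes from your TALE binding the mutant sequence better than the wild type.

Go ahead and put one FokI variant on each TALE. Sort cells expressing both monomers and compare their heteroplasmy with that of mock-transfected cells. Measure mitochondrial DNA copy number as well, both early and after recovery, as you would for any mitochondrial nuclease, since cutting can temporarily deplete it.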